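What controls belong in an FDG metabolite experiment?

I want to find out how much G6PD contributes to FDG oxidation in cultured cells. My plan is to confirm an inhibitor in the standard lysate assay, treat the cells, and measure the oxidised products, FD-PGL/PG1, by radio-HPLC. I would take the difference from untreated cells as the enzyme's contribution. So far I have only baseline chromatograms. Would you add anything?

Best answer: I would add genetic controls, because your subtraction could yield a negative contribution. The standard assay measures inhibition with glucose-6-phosphate, and that need not carry over to FDG. DHEA and G6PDi-1 can push both tracer uptake and FD-PGL/PG1 upwards, whereas reducing G6PD protein brings the metabolite down. Reducing H6PD, the other candidate, may scarcely move it.

Deplete each enzyme in its own culture, verify both proteins by western blot at about three days, and label for an hour at 1 g/L glucose. Express the combined lactone and acid signal as a share of total peak area, then multiply by uptake per cell. A fall relative to control-transfected cells is your evidence that an enzyme contributes.

Also extend the lysate assay to FDG-6-phosphate, testing each substrate with and without drug (30 mM substrate, 0.6 mM NADP+, 340 nm). Try two unrelated inhibitors in cells, remembering that both can contradict the knockdown.

Reports are sparse and inconsistent across laboratories, so establish the direction for each drug in your own model.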